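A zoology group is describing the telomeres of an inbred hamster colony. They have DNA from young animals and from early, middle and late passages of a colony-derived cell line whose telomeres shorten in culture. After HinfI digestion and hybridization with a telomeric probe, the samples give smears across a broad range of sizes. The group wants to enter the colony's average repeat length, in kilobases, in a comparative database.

Regress mean fragment length on total telomeric signal across equally loaded lanes, and subtract the intercept. The reason lies in how a fragment forms.

The enzyme's last cut falls some distance inside the chromosome, so the mean fragment length is M = S + T, where S is subtelomeric DNA and T is repeat DNA. The probe binds only repeats. Equal DNA masses, measured fluorometrically after digestion, supply about equal numbers of ends, so total signal I is proportional to T. Therefore M = S + kI, and at zero signal only S remains.

From background-subtracted intensities ODᵢ at lengths Lᵢ, calculate I = ΣODᵢ and M = ΣODᵢ/Σ(ODᵢ/Lᵢ). Fit all samples within one gel, then submit the animals' M − S with its uncertainty and the raw M.

In C57BL/6 mice, S is roughly 10 kb, enough to double or triple a short telomere's apparent length. That value is not established for hamsters, which need their own fit. Interstitial repeats can distort it, so check linearity and confirm by nanopore sequencing.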